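A treatment can wreck most of a specimen and spare the one feature you need to detect.

Alkali separates DNA strands, and transposase-based library preparation needs them paired. Yet tuberculosis DNA extracted with the alkaline GenoLyse kit sequences well after clean-up. Enough usable DNA survives or re-forms, and nobody knows how.

Likewise, fixation ought to silence a fluorescent lactate sensor. But fly brains briefly fixed in cold paraformaldehyde still show differences between genotypes, possibly because the sensor keeps its shape. In both cases, assuming destruction would cost you a convenient method.

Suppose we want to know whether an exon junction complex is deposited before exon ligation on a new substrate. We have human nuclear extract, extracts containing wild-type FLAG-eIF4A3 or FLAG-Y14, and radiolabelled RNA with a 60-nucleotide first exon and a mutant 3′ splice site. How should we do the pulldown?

We must strip away spliceosomal contacts while keeping the complex, and harsh detergent seems bound to take both. But a tightly held signal can outlast its surroundings. Detergent is our alkali or fixative, and the complex is our durable remnant, though the chemistry differs. Retreat to mild buffer, and we could mistake recruited eIF4A3 for deposited eIF4A3.

Here the reason for survival is known. With ATP, eIF4A3 closes around RNA, and MAGOH–Y14 locks it shut. This clamp withstands 1% Empigen BB without crosslinking, so even Y14, bound indirectly, recovers RNA. Merely recruited eIF4A3 lets go.

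Splice for two hours with the tagged protein present, and include a 15-nucleotide first-exon version, too short for deposition. Split each reaction, giving one half 1% Empigen during binding and every wash. Score deposition when both baits recover your RNA in Empigen and the short version stays at background.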